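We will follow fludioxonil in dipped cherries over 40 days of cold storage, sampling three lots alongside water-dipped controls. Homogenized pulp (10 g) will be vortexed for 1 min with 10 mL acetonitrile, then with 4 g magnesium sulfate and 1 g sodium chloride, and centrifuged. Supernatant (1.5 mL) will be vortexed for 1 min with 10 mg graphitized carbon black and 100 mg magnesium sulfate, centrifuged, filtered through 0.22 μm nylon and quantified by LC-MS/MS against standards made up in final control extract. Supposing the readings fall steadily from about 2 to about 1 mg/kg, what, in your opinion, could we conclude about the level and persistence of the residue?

Let's follow a fludioxonil molecule from the dip. Being lipophilic and barely soluble in water, it settles into the cherry's waxy skin. In cold, dark storage it has little tendency to evaporate or hydrolyse, and metabolism is slow. Provided our pulp includes the skin, it reaches the homogenizer and then meets acetonitrile, in which it dissolves readily. When we add the salts, it goes into the organic layer, unharmed by the fruit acids or the brief warmth from the magnesium sulfate.

Its best chance of going missing comes during the minute with graphitized carbon, which holds flat aromatic molecules. Our standards are made in finished extract, so they correct for ion suppression but would not reveal that loss. However, our molecule's two ring systems can twist about a single bond, it is surrounded by a good solvent, and it competes with pigments for only about 7 mg of carbon per mL. That is a light dose, so we would expect a modest loss at most. The same solvent should carry it through the nylon filter and keep it intact while it waits for injection.

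How much loss would matter? At an illustrative 85% recovery, our true values would be about 2.4 and 1.2 mg/kg, which tells the same story. A constant fractional loss cancels out of the decline, and to create that decline, recovery would have to halve progressively as the fruit aged. Nothing here suggests that, and control pulp spiked before extraction would give us the recovery figure to report.

We can conclude that the residue starts at about 2 mg/kg of pulp and is fairly persistent, with about half remaining after 40 days. That corresponds to a dissipation half-life of roughly 40 days, or about 0.017 per day if first order, for parent fludioxonil under these dipping and storage conditions.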